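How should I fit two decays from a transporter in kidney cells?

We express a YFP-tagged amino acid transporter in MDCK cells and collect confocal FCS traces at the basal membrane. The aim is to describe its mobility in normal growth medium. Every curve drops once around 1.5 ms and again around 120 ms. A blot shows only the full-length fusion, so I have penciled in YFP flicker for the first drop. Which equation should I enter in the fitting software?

Curves like these arise when the focus collects light from both the thin plasma membrane and a micrometer or so of adjoining cytoplasm. Surface protein crosses slowly, while protein on intracellular membranes can cross in milliseconds. Both are full length, so your blot cannot establish flicker. Assuming flicker could overstate both the dark fraction and the surface population.

Enter G(τ) = P·[(1 − f)·M + f·C]/N + G∞, with these terms:

- Membrane diffusion is M = 1/(1 + τ/τslow).
- Intracellular diffusion is C = 1/[(1 + τ/τfast)√(1 + τ/(s²τfast))].
- Photophysics is P = 1 − T + T·exp(−τ/τT).

Fit the apparent number N, fast share f, dark fraction T and offset G∞ along with the times. Hold s at your calibrated focal aspect ratio, and initialize τT at 5–10 µs, bounded far below τfast.

Transporters may differ from the adrenergic receptors behind this model, so remeasure a few cells with the pinhole twice as wide. A longer τfast supports diffusion, while an unchanged one supports your flicker reading. Focusing slightly into the cell should also raise f if the source is internal.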